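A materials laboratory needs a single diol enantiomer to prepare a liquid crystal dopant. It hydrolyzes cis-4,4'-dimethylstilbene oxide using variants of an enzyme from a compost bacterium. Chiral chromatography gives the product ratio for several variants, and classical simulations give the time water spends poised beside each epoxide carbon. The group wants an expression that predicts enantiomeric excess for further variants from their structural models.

Both products arise irreversibly from one substrate, so their ratio r equals k(wanted)/k(unwanted). If bound poses equilibrate rapidly, each rate is proportional to exp[−(G(transition state) − G(reactant))/RT]. The shared reactant term cancels. Approximating free energies by corrected electronic energies gives

r ≈ exp(ΔΔE/RT),

where ΔΔE is the unwanted transition state's energy minus the wanted one's. Hence

ee = (r − 1)/(r + 1) ≈ tanh(ΔΔE/2RT).

Each rate is also the probability of a near-attack pose multiplied by its rate of onward reaction. Counting poses assumes that the second factors match. Attached aryl rings can break that assumption, because clashes and conjugation change as water advances from the simulated limit of about 2.8 Å to roughly 2.4 Å. Further sampling refines only the first factor, leaving even the sign uncertain.

Therefore, obtain ΔΔE directly. Optimize both transition states by dispersion-corrected DFT in a 300–350-atom pocket model, adding zero-point and solvation corrections. Expect uncertainty of several kJ/mol. The approach is not broadly validated, so first check measured variants favoring each enantiomer.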